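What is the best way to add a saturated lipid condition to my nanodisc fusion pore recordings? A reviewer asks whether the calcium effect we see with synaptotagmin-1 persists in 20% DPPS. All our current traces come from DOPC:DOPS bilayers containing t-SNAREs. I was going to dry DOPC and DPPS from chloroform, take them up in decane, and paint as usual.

DPPS won't dissolve properly in decane, even after chloroform premixing, so your membrane may fail or contain too little of it. Deliver it from water instead.

Add 1 µL of t-SNARE liposomes to 5 µL of a 30 mM aqueous lipid suspension, and vacuum-dry that over the aperture for an hour. Mount the cup, rehydrate from inside, and press its top to pop the plug. Fill the outer chamber, reseal with a brush dipped in lipid-free decane, and rinse. Remake the DOPS controls likewise, so the reviewer sees a comparison of lipids alone.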